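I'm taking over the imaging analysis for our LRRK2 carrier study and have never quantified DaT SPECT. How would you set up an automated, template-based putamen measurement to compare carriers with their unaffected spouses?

I'd register each scan to a DaT template, apply fixed regions and compare the putamen specific binding ratio (SBR), which is mean putamen counts divided by mean occipital counts, minus one. If your department has DaTQUANT or BRASS, use that, since it does most of this. Otherwise, SPM or ANTs and a short script will do.

Start with consistent images. For ioflupane, that typically means about 185 MBq after thyroid blockade, scanning at a fixed time around 4 hours, a radius of 15 cm or less and at least 1.5 million counts. Reconstruct everything from raw projections with identical iterative settings and attenuation correction. Scan each couple on the same camera, and record interfering drugs such as stimulants and bupropion.

Use 12-parameter affine registration to an ioflupane template in MNI space, since nonlinear warping can stretch a diseased putamen toward normal. Apply caudate, anterior and posterior putamen masks, plus a large occipital reference. Inspect every overlay blind to genotype, and verify left and right. If masks fit poorly, averaging the hottest voxels within looser masks is more forgiving, but favors surviving tissue. In that case, use round(1250 × DET^0.6) voxels per side for 2 mm voxels, where DET is the native-to-template affine determinant in millimeters (typically around 1.4). Registration leaves small heads with oversized striata, so a fixed count would inflate their SBR. Check in the spouses that scaling weakens the correlation between SBR and DET. MRI-defined regions are a good alternative if everyone has a T1.

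Prespecify mean bilateral putamen SBR as the primary outcome, with posterior putamen, asymmetry and putamen-to-caudate ratio as secondary measures. Fit a mixed model with carrier status, age, sex and scanner, with random effects for couple and for family if carriers are related. Sex matters because spouses are usually of opposite sex and women tend to have higher binding, while binding falls roughly 5% per decade. Analyze carriers with Parkinson's separately so that they don't drive the difference, and genotype the spouses, especially in founder populations.

Pilot on about ten scans, including some clearly abnormal ones, then freeze the settings before unblinding. Use your spouses as the reference, because published cutoffs transfer poorly between cameras and pipelines.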